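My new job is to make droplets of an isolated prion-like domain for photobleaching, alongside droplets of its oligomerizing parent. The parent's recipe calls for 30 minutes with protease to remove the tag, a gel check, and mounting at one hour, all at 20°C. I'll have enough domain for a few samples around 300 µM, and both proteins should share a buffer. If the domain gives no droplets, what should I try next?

Before changing ingredients, I should ask whose clock defines failure. This recipe was timed for a stronger relative, and anything that gets going slowly will look dead by that standard. Phage screens lose useful candidates this way, by closing the comparison when uninfected bacteria stop growing, before the late killers have acted.

The domain could be my late killer. I'd throw away usable samples, or add a crowding agent and alter the very mobility I want to measure.

These weak constructs can spend 10–12 hours fully cleaved and clear before condensing, probably because nucleation takes so long. An empty field at one hour wouldn't mean that 300 µM is too dilute. My next attempt should therefore keep the buffer and extend the wait. I'll start both proteins together, seal the chambers right after adding protease, and leave them at 20°C for at least 12 hours, returning at 24 if necessary. Once I've confirmed round droplets rather than fibrils, I'll bleach both at the same time after cleavage.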